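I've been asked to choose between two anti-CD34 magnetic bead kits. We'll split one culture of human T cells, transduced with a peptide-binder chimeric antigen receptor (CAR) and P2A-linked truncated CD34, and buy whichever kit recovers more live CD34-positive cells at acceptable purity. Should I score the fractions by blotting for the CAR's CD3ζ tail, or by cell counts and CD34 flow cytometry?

A co-expressed marker makes me pause, because evidence that one step has worked tends to flatter the steps beyond it. Cells can stain well for CD34 while holding almost no CAR, for reasons unknown. If I were comparing hinges, matching on CD34 could pass off missing protein as poor design, and I'd want the blot first.

For that error to arise, though, my conclusion has to concern the receptor. These beads capture CD34, and the purchase depends on CD34-positive cells recovered. The culture might well be short of CAR, but both kits get the same cells, and the winner would still be the winner.

So I'll use flow. I'll count and stain the input and each eluate, with a viability dye, record purity, and divide live CD34-positive cells recovered by those loaded.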